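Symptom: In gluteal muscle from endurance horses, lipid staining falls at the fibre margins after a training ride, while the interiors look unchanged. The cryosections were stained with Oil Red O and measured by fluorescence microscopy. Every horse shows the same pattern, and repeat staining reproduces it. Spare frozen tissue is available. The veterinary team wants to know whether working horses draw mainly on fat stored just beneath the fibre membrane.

Oil Red O gives an edge-weighted picture of muscle lipid. It can miss half the droplets or more and may stain membrane lipids, so widespread depletion can look peripheral. Repeating the stain repeats the bias.

Remedy: Cut spare sections, putting each horse's paired samples on one slide. Fix them, label laminin and fibre type, and stain with BODIPY 493/503 for 20 minutes in darkness. Image within a day, exciting at 488 nm and recording the emission window.

Start with at least 13 fibres per type per sample. Using uniform thresholds, calculate 100 × stained area / region area for the centre and for outer bands of 2 and 5 µm. Test the region-by-time interaction, and check that changes exceed the variation between serial sections.

If central loss appears, drop the claim of margin-only use. The evidence for this bias is limited and comes from humans, so compare both dyes on adjacent horse sections, or use electron microscopy. Until then, report reduced peripheral staining and state that central depletion may have been missed.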